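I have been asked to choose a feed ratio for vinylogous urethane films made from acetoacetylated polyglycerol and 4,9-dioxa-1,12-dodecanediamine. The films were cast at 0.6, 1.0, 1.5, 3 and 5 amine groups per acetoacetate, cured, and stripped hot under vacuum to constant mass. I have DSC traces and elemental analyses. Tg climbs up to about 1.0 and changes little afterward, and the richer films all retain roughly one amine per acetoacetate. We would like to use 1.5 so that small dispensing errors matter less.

First I count the ring this diamine could close while attached at only one end. The ring size is the number of atoms between the nitrogens plus three. Ten carbons and two oxygens separate these nitrogens, so the ring would have fifteen members, which is unfavorable.

A count of six would have worried me. When 1,3-diaminopropane is fed in excess, its loose end can apparently add to its own enamine. The resulting cyclic aminal survives stripping and occupies an acetoacetate without joining chains, so Tg falls at high feed while the nitrogen content still looks right. With that diamine I would stay near 1.0–1.2.

Our long spacer gives no such trap, and the ordinary reading holds. As surplus diamine leaves under vacuum, transamination converts pendant amines into crosslinks. Tg should rise to stoichiometry and then level off, which is what these traces show.

I will report the plateau as the Tg of the cured network and recommend the feed of 1.5, keeping the present practice of stripping to constant mass.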